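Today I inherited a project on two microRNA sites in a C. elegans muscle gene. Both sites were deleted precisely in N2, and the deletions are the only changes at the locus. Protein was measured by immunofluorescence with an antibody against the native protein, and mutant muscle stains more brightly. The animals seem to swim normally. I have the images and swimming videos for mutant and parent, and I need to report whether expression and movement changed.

Could the extra protein be too feeble to cause a defect? That worry arises with knock-in fusions, where a tag can reduce activity despite normal appearance and abundance. I would then need the same edit in untagged worms for phenotyping.

Here, though, the fluorescence comes from an antibody applied after fixation. The swimming animals make native protein, so I need no second background. I'll divide background-subtracted mutant staining by parental staining in stage-matched muscle, and compare thrashing rates. If those match, I'll report increased expression with no detectable swimming defect under these conditions.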